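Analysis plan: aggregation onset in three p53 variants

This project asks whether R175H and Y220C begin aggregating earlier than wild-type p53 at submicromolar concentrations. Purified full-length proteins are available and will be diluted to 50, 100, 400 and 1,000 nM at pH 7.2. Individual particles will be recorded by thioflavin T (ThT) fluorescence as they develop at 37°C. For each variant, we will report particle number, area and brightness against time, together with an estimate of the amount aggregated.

Use 1 µM ThT as the starting concentration in every condition, and settle on the least dye that supports live detection. This level makes single p53 aggregates visible without significantly perturbing assembly, whereas 10 µM can already inhibit it. Borrowing an endpoint staining recipe, or requiring a molar excess over our most concentrated sample, would risk underestimating aggregation.

Dye preparation. The stock will be filtered first and quantified by absorbance afterward.

Interference control. No safe upper limit or correction factor is known, so this control must precede the variant comparison. At the lowest protein concentration showing measurable aggregation, parallel reactions will contain 0, 0.5, 1, 5 or 10 µM ThT. Once incubation ends, all will be brought to 10 µM and imaged promptly. Dye matters much less to finished aggregates, and equal staining exposes differences in growth. The accepted dose will be the lowest that gives detectable particles during incubation and agrees with the zero-dye reaction in counts, areas and intensities.

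Sample format. Because aggregates transfer poorly, they will grow directly in a sealed, humidified glass-bottomed chamber. Droplets of about 30 µL will stand clear of the walls, and fixed fields will be revisited.

Image processing. Each time point will average about 50 frames of 50 ms, followed by bandpass filtering to find particles. Corrected intensity will be Σ(I − B)/B over a particle's pixels, where I is pixel intensity and B is background. Weak signals will prompt better imaging before any increase in dye.

Duration. A pilot lasting up to 72 hours will determine the schedule. We will sample within the first hour at 1,000 nM and allow at least a day at 50 nM.

Amount aggregated. Fluorescence will be converted to mass only after measuring soluble protein, using aggregated = initial − soluble concentration. Particles below the solubility limit will be analyzed separately as possible soluble oligomers.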